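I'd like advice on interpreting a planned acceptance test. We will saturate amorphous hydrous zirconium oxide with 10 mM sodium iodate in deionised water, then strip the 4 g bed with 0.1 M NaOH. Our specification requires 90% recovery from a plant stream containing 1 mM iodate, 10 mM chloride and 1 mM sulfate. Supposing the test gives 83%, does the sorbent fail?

The specification and the test refer to different solutions. Since the mixture present during uptake can determine how firmly a solute is held, a loss seen in one need not occur in the other.

Your test is tenfold richer in iodate and omits sulfate. A 17% residue is ordinary for that loading, but streams like yours usually give nearly everything back. You could reject a sorbent that meets the requirement.

So 83% would not establish failure. Retained iodate isn't a set proportion of the load or a set quantity per gram. It mostly disappears with more dilute feed containing sulfate, which probably excludes it from the tightest sites. Load fresh oxide with the plant composition and pH until effluent settles at the feed concentration, rinse briefly, strip fully and calculate released over bound. Repeat for several cycles, reconditioning with 0.1 M HCl. Judge the specification on those results, listing the first cycle separately.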